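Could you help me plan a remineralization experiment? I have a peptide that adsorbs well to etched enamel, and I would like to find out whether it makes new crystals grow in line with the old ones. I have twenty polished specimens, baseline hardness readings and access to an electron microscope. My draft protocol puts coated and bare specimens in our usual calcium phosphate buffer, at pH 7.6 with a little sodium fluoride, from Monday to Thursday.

Run the main comparison in artificial saliva, change it every day, and allow about six days. Keep your usual buffer only as a side arm. If it is strongly supersaturated, it can cover both groups in jumbled crystals despite the fluoride, probably because spontaneous precipitation outruns growth guided by the surface. You could then discard a peptide that works. Slower deposition gives the coating a chance to show its effect. This advice rests on limited laboratory evidence, so section a few specimens midway, and incubate longer if only the coated ones carry a thin aligned layer.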